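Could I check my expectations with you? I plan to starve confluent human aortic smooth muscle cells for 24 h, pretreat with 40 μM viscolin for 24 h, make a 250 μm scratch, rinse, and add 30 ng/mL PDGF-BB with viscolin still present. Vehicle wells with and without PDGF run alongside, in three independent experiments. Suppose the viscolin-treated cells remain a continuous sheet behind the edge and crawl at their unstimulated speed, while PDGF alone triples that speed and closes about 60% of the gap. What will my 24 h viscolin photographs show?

Your viscolin photographs should show a gap still about 200 μm wide, roughly 20% closed, much like vehicle without PDGF. PDGF alone covers 60% of 250 μm, or 150 μm, so a third of that speed gives about 50 μm, or 25 μm from each edge.

Could 48 hours of viscolin simply be killing starved cells and holding the wound open? Killing on that scale would leave rounded cells, holes in the monolayer and stalled or retreating edges. Yours stay continuous and crawl at their normal basal speed, so that doesn't fit. Expect an intact sheet with slightly advanced edges, beside a gap of about 100 μm with PDGF alone.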